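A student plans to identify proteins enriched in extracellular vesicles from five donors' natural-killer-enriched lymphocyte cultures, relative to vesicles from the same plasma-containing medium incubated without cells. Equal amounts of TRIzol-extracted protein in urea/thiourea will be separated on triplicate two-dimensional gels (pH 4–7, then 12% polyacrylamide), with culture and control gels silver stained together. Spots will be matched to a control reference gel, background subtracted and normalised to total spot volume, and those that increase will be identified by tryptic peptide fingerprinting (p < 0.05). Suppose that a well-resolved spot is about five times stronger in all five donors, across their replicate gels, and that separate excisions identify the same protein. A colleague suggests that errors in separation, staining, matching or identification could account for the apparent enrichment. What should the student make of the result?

The telling detail is that the same well-resolved spot rises about fivefold in every donor and across replicate gels. Silver staining is variable and has a narrow linear range, but ordinary variation between gels is roughly tens of percent, and saturation would tend to compress a large difference. Culture and control gels were equally loaded, stained together and normalised to total spot volume, which removes most differences in overall intensity.

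For the colleague to be right, an error would have to affect this one spot, in the same direction, across about fifteen culture gels. Mismatching and distorted separation mainly trouble crowded or streaked regions, which this is not. A chance fingerprint match is possible once at p < 0.05, but is very unlikely to return the same protein from separate excisions.

The student should accept the result and report the identified protein spot as enriched roughly fivefold, as a share of total protein, in vesicles from the natural-killer-enriched cultures relative to those from the medium alone.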